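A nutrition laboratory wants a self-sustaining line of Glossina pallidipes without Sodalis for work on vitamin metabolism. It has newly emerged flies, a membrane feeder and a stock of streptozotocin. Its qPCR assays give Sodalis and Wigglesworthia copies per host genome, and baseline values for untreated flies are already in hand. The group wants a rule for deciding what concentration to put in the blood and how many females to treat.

Most people would first pick the strongest dose that leaves Wigglesworthia intact. But qPCR counts bacterial genomes, while founders come from working ovaries. In Glossina morsitans morsitans, 2.5–20 µg/ml leaves Wigglesworthia unchanged yet atrophies the ovaries, ending deposition after one cycle.

A female bears at most one larva per cycle, so N females give:

Founders = N × Σ(s × b × e × c).

For each cycle, s is the fraction of mothers surviving, b is larvae per survivor, e is the fraction emerging, and c is the fraction cleared. A toxic dose makes b zero after cycle one, capping founders at N however complete the clearance. Continuous feeding at 0.5 µg/ml preserves the later terms and still clears offspring.

That figure comes from one colony of another species, so pilot a narrow range around it in every meal from emergence. Measure b against untreated controls for at least two cycles, keep all pupae, and obtain c by offspring qPCR and culture. Choose the lowest dose giving clearance with sustained fecundity, then divide the founders needed by the measured sum to get N.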